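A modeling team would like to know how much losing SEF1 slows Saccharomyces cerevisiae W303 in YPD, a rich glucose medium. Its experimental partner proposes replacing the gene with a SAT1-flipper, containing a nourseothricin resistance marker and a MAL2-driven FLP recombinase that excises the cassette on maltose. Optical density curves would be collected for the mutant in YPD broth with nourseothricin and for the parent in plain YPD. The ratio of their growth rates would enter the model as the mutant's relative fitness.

**1. If the ratio comes out low, can the team attribute it to losing SEF1?**

No. W303 bearing this cassette at SEF1 grows poorly in nourseothricin broth despite growing on nourseothricin agar. The proposed ratio would fold that behavior into the supposed cost of the deletion. Nor would a weak curve show that the clone was wrongly constructed. The model needs mutant and parent measured in the same drug-free medium.

**2. How should the mutant be handled while it still carries the cassette?**

Select and maintain it on YPD agar with 10 or 75 µg/mL nourseothricin, at a level that halts the parent, and verify it by PCR.

Before counting on liquid culture at this stage, seed the verified mutant and parent at one density in YPD with 0, 10 and 75 µg/mL drug, and streak both on equivalent plates. Read the broths after a day and the plates after two to three days. A broth is acceptable if the mutant grows well where the parent cannot. If selection gives good growth only on agar, retain the mutant on plates, with scraped patches as the first option to try for more cells.

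If liquid remains necessary, plate equal volumes of the diluted drug-free mutant culture with and without drug. Counts that agree support short unselected cultures, whereas much lower counts on drug call for staying on agar. Cassette loss is a suspected rather than proven source of the trouble, and flanking-primer PCR on single colonies from the drug-free plate is the way to look for it.

**3. How can the team obtain the number it needs?**

Remove the cassette. Grow verified clones overnight at 28 °C in 3 mL of drug-free YP-maltose (yeast extract, peptone, maltose), then for three days on YP-maltose agar. Streak colonies on YPD with and without 10 µg/mL nourseothricin and confirm excision in sensitive isolates by PCR. Grow those isolates beside the parent in plain YPD broth, divide the mutant's exponential growth rate by the parent's, and give the modelers that ratio.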